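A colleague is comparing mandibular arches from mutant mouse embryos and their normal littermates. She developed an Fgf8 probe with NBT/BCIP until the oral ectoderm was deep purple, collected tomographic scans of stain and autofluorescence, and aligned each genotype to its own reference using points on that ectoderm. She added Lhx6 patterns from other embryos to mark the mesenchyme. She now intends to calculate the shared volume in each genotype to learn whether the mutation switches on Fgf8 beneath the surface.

Shared volume will not establish that, because this preparation can produce it in either genotype. The purple deposit hides the ectoderm's autofluorescence and so removes the tissue on which her alignment depends. Although landmarks set too deep sound as if they should lift the signal clear of the arch, the error to expect is inward spread. Ectodermal Fgf8 will appear among the Lhx6 voxels, and a difference in staining could pass for an effect of the mutation.

Her present scans can describe broad territories, with overlap next to the ectoderm labelled as probably artefactual. For better maps, I recommend the following work.

She should first scan a range of staining depths and keep chromogenic detection only where the anatomical image stays complete. For Fgf8, she should switch to a peroxidase-linked antibody with fluorescent tyramide, leaving out glutaraldehyde to keep background low. Her references should be unstained, matched for stage and fixed in 4% paraformaldehyde plus 0.2% glutaraldehyde.

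Next she should mark the now visible ectoderm, the base of the arch and proportional positions along its axes. She should fit a thin-plate spline to anatomy alone, verify it against the reference, and only then transform the expression channel. About four or more embryos per probe and genotype should be merged voxel by voxel. The median resists odd specimens, whereas the mean gives a fuller domain weighted toward the strongest ones. Neither cancels a shared displacement.

Normal littermates provide her error estimate, since these two genes occupy separate, adjoining layers there. Mutant overlap of comparable depth remains unresolved. This control also shows how much fluorescence helps, which has not been well quantified.

Some overlap is likely to persist, so her claim must finally rest on sections or double labelling that show Fgf8 inside mutant mesenchyme.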